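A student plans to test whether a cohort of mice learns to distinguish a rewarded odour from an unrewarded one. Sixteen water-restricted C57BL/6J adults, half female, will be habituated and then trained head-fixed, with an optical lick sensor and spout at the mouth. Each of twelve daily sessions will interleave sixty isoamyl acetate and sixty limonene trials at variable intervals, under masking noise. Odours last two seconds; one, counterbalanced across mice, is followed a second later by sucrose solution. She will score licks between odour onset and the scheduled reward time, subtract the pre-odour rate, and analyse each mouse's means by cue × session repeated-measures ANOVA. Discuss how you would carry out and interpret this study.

What we want to see is a mouse licking in anticipation because an odour predicts reward. Head-fixed conditioning needs an animal that tolerates restraint, smells both cues and licks readily for fluid. Habituated, water-restricted C57BL/6J mice meet those needs. Their tendency to lose hearing with age could matter for tones, but is little obstacle with odours.

Could we mistake drinking for learning? The scoring window covers the two-second odour and the one-second gap, ending before sucrose arrives, and is identical on unrewarded trials. Variable intervals make timing a poor guide, interleaving spreads declining thirst across both cues, and baseline subtraction accounts for general changes in licking. The optical sensor also avoids passing current through the tongue.

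Could the mice respond to something other than the learned odour association? Masking noise reduces the risk from valve sounds. Isoamyl acetate and limonene may differ in intensity or initial appeal, but counterbalancing prevents a fixed preference from consistently favouring the rewarded cue. Mice might use intensity as well as odour quality, yet that would still answer the question of whether they distinguish these two stimuli.

For interpretation, each mouse contributes its own means, so we are not treating trials as independent animals. We would look for a cue by session interaction in which rewarded-odour licking pulls above unrewarded-odour licking. Equal increases to both would suggest general reward expectation. Mice can learn an easy pair within the first session, so an early, sustained advantage for the rewarded cue would also support learning, even with a weak interaction.

I would carry out the study as planned and read greater anticipatory licking to the rewarded odour as learned discrimination. I am quite confident that the remaining risks are small, because the scoring window, interleaving and counterbalancing already address the most plausible alternatives.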